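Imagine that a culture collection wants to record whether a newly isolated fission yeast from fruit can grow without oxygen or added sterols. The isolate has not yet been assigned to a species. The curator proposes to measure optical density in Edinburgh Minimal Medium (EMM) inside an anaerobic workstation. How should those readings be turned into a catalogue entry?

An increase in density can come from sustained anaerobic growth or from a few residual divisions after life in air. A positive entry therefore requires growth after passage. A flat curve describes the organism in one medium, so it cannot establish a general need for oxygen.

That distinction matters in wild-type *Schizosaccharomyces japonicus*. It grows anaerobically without sterol additions and can attain approximately aerobic speed in EMM at 37 °C, yet EMM fails in some laboratories for undetermined reasons. Yeast extract with supplements (YES) supports its anaerobic growth at 30 °C. Whether this isolate behaves similarly is untested.

It follows that the curator should try both media at the intended temperature. Raise aerobic overnight cultures, preculture anaerobically in the corresponding deoxygenated media, and seed replicates once exponential growth is ending. Aerobic cultures show whether each medium suits the isolate at all. Viable *S. pombe*, passaged anaerobically alongside, must stop growing. Otherwise, check for oxygen and repeat.

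If neither medium sustains the isolate, record no growth under those conditions. If either does, enter it as growing anaerobically and name the medium.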